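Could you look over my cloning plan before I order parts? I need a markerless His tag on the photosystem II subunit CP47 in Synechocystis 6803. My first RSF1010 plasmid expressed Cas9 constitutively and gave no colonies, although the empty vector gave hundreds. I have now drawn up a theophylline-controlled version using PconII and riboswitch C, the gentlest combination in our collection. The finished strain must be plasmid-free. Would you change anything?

Yes, replace both parts. PconII risks giving you colonies with too little induced Cas9 to edit their twenty or so chromosomes, and C leaks despite its low output. Put Ptrc, its 5′ UTR, the constant region and the tight riboswitch B ahead of untagged Cas9. Add PnrsB driving LVA-tagged MazF. Select without inducer, edit on 0.25 mM theophylline, and then cure on nickel. Support for this design is limited, so compare it with a control lacking Cas9 expression. You want abundant transformants, heavy induced killing and survivors without the untagged allele.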